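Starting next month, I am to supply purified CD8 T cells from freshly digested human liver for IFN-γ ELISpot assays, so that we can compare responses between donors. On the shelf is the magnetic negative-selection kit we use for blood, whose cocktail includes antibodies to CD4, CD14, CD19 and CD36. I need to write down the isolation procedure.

That cocktail targets some of the cells I want. A share of human liver CD8 T cells, different in each donor, carries CD14 and makes cytokines strongly. A flow dump discards them, and I would expect depletion beads to put them at risk too.

Their abundance is inconsistent across labs, so I will stain a few unseparated digests, with CD14 in its own channel, to learn our fraction. For the ELISpots, I will sort live, single, lymphocyte-sized CD3+CD8+ cells and collect them regardless of CD14.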